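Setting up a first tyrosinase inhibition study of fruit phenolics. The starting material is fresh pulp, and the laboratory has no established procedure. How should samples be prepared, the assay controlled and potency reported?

Start with mushroom tyrosinase and L-DOPA, using kojic acid as the reference inhibitor.

- Extract three independent 5 g pulp samples twice with 25 mL of cold 80% methanol. Evaporate below 40 °C and clean up on C18 to remove sugars, acids and ascorbate, which mimics inhibition. Redissolve in DMSO. Some fruit protein can survive methanol extraction, so before crediting phenolics, check by SDS-PAGE that the cleanup removed it.
- Use 200 µL of 50 mM phosphate, pH 6.8, with about 25 U/mL enzyme and at most 1% DMSO. Preincubate with extract for ten minutes at 25 °C, add fresh L-DOPA to 0.5 mM, and measure initial rates at 475 nm.
- Include vehicle, enzyme-free and DOPA-free controls. The last reveals phenolics that are themselves substrates.

Fit eight concentrations and report IC50 with confidence intervals, as µg/mL dry extract and fresh pulp equivalents, alongside kojic acid. Skin-related claims need confirmation with human tyrosinase.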